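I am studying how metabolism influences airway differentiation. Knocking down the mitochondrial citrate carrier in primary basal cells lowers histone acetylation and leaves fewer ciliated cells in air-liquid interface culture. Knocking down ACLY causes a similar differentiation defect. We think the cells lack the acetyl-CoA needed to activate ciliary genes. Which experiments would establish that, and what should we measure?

Organize the rescue around citrate. Your matching knockdowns implicate that route, but they do not show that acetyl-CoA from elsewhere can replace it. The usual bypass, ACSS2 with acetate, will probably deepen the ciliation defect in these cells, although the enzyme increases total acetyl-CoA.

1. Establish that transport matters. Re-express knockdown-resistant SLC25A1 beside a transport-dead version such as R282H, at similar protein levels. Only the wild type should rescue if transport is required.

2. Give the carrier-deficient cells citrate and a way to import it. This is the central experiment. Airway basal cells have very little SLC13A5, so supplementation alone could give a false negative. Express this transporter, compare cultures with and without added citrate, and verify a rise inside the cells. Anticipate partial rescue from the combination and none from the transporter alone.

3. Ask separately whether the source matters. In both control and knockdown cells, run vector alone, vector with acetate, ACSS2 alone, and ACSS2 with acetate. Analyze for change in either direction. A decline in control cells would suggest that the bypass does harm of its own.

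4. Find out how much acetate your medium contains. At around 2 mM, the supply may already be saturating, so adding more may leave acetyl-CoA unchanged.

5. Read out chromatin and fate. Around day 2 after airlift, measure accessibility and H3K27 acetylation at the FOXJ1 promoter. At about three weeks, measure ciliated area and FOXJ1 mRNA, and count goblet cells to detect a general block in differentiation.

If citrate helps and acetate fails, that pattern, together with your ACLY result, supports dependence on citrate-derived acetyl-CoA. It does not prove separate pools, which whole-cell assays cannot resolve, and ACSS2 overexpression could itself be damaging. Measure any worsening in your own cultures, and retest if you change cell type or outcome, since acetate does restore histone acetylation in some other ACLY-deficient cells.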